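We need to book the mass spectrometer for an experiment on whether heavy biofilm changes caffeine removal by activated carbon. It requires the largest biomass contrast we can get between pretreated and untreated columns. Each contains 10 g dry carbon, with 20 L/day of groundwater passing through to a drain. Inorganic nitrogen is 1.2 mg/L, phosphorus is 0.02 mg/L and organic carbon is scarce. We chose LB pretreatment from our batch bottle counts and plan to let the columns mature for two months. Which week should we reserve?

Reserve the days around day eight, and switch to sucrose. After two months, preloaded and untreated carbon are likely to look alike, leaving you no contrast to test.

Your bottles probably favoured LB because their nitrogen and phosphorus ran out. For columns, calculate concentration × flow × time ÷ dry mass. Yours receive about 19 mg nitrogen and 0.32 mg phosphorus per gram in eight days, against a demand of roughly 1.2 mg and 0.26 mg for 10 mg substrate carbon. With minerals covered, strongly adsorbed sucrose can support several times more biofilm than LB.

Shake each 10 g portion in 500 mL of sterile 0.48 g/L sucrose for 24 hours, confirm uptake from the fall in dissolved organic carbon, rinse briefly and start the flow. The peak date is approximate and rests on one groundwater, so check it in a spare column beforehand. On the test day, verify the contrast with identical sonication and flow cytometry. Your conclusions will apply to a young, low-diversity biofilm.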